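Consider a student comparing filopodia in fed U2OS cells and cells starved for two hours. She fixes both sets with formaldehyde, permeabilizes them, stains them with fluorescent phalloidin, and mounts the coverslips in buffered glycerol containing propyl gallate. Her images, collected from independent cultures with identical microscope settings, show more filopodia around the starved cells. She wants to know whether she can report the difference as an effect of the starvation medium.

Counts like these arise when living cells assemble actin protrusions and a fixative preserves them. Staining then reveals the structures that were present at fixation.

Propyl gallate can alter such counts when it reaches starved cells that are still alive. It probably acts like superoxide dismutase, turning external superoxide into H₂O₂, which enters cells and promotes filopodia. In that setting, an investigator would remove H₂O₂ with catalase, supply it to fed cells, and check whether catalase cancels the compound's effect.

Here the compound arrives after fixation. The cells can no longer signal or build protrusions, so it simply slows photobleaching, and the ordinary comparison is valid.

The student should code the images, apply one definition of a filopodium throughout, and record number and length separately. For each independent experiment, she subtracts the fed mean from the starved mean, then reports the average difference with its confidence interval. She can attribute that difference to the starvation medium without adding catalase controls for her mountant.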